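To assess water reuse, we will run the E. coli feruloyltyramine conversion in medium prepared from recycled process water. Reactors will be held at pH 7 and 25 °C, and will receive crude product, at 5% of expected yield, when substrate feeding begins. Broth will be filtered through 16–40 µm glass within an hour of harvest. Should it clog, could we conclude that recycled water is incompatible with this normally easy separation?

Ageing of the broth is the first explanation many reviewers would raise, but filtering within an hour rules out storage as the cause.

My concern is that the precipitate is given a head start in a study whose readout is drainage. Particles present from the outset collect the material that forms later. When there are many, the result can be a mass of fines that resists flow, whatever liquid it grew in. The treatment under test then takes the blame.

In this proposal the crude product provides those particles, and the water stands to be blamed. Seeding at that dose tends to clog this filter even in ordinary medium, and pure crystals are no better. The observation has little replication, and its attribution to particle size is tentative, but it is enough to make a blockage uninterpretable. The easy separation you cite belongs to unseeded broth. You could abandon a workable recycling scheme.

Please remove the addition and let the product supersaturate and precipitate spontaneously. Seeding eliminates the spike, but buys no extra titer and doesn't prevent the transient respiratory decline. Run recycled-water and fresh-water reactors side by side, both unseeded, expecting a peak of 1.4–2 mM dissolved product in the controls. Keep your prompt harvest, and compare filtration time and recovery for equal volumes. Only if the fresh-water broth drains well while the recycled-water broth repeatedly clogs should you hold the water responsible.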